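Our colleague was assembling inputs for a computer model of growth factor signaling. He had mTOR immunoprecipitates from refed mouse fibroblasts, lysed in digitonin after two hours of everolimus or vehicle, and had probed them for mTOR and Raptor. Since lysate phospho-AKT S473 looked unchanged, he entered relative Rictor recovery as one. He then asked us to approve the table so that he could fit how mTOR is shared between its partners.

The Rictor entry was inferred from phosphorylation under an FKBP12-recruiting drug. Everolimus can lower Rictor recovery along with Raptor at this exposure while leaving S473 intact, so the entry is probably too high and would bias the fit.

He should probe for Rictor and enter its ratio to precipitated mTOR, divided by the vehicle ratio, from roughly four or more matched replicates. The model should keep recovery separate from kinase output, since either can fall alone. Nor should it equate recovery with intracellular binding, because weakened complexes may separate during lysis.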